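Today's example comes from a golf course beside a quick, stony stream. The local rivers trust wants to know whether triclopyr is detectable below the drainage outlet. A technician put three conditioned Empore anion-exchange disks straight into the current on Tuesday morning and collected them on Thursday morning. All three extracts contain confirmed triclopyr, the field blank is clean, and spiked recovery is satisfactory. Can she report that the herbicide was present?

You may remember that uncovered disks can become structurally unsound after something like a week in fast water, to the point where processing them is a struggle. That is only a rough guide, and anyone planning a long exposure should try spare disks first. For a longer-term average, we would add a membrane and calibrate how long uptake stays linear.

Now look at her dates. Tuesday to Thursday is two days, comfortably inside the one to four days for which bare disks are suitable. Their quicker uptake is an advantage here. She also needs only a yes or no, so her answer does not depend on a sampling rate.

She should therefore read the results in the ordinary way. The compound's identity is confirmed, the replicates all show it, the blank gives no sign of contamination, and the extraction works. She reports that triclopyr was present during those two days, giving the location and exposure dates. There is no reason to repeat the job with covered disks.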